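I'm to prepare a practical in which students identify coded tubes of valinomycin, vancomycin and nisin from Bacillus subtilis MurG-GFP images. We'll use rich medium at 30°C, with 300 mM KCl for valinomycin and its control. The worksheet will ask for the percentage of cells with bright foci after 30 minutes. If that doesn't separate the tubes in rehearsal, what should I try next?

The worksheet asks one number to identify three causes. If each drives a marker into the same conspicuous arrangement, adjusting doses or counting more cells won't reveal which acted.

All three drugs do produce large foci. Even valinomycin, which students will expect to scatter MurG, clusters its fluid domains, probably via MreB. They would mistake the depolarizer for a wall inhibitor.

I'll change the worksheet to give large foci, small foci and cytosolic signal their own columns. The key will say that valinomycin keeps MurG on the membrane with small foci surviving, vancomycin eliminates the small foci, and nisin sends MurG into the cytosol. I'll also add a 10-minute image, because valinomycin's small foci dwindle with time. In rehearsal I'll treat at OD600 0.3, use doses giving 50–70% growth inhibition without lysis, and check that a colleague can identify the tubes blind.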